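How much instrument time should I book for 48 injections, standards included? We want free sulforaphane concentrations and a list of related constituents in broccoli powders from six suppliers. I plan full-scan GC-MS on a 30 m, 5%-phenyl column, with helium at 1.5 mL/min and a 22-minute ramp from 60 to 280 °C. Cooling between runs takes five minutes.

Before multiplying, consider that your schedule has a delicate compound travelling through ever hotter surroundings. Whenever a method can remake what it measures, the starting species is undercounted and the sample looks more varied than it is. PCR offers a loose analogy: strands from long and short splice forms pair up during amplification, giving extra bands that resemble new transcripts.

Your extra species would be 3-butenyl isothiocyanate, made from sulforaphane inside the column. You could underrate the powders and list a constituent that they lack. The loss on a 30 m column isn't well established, so don't build the booking around an untested ramp.

Budget for eluting sulforaphane at 150 °C. Start with 1 minute at 60 °C, rise at 10 °C/min, hold 150 °C for 14 minutes, then rise at 20 °C/min to 280 °C for 10 minutes. With cooling, that is 45.5 minutes each, or about 37 hours. Set the inlet to 225 °C at 20:1 split and the transfer line to 280 °C. Add a preliminary session with pure standard to confirm elution within the hold and to examine m/z 113 for a broad hump just before sulforaphane, since the product's sharp early peak won't reveal column losses.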